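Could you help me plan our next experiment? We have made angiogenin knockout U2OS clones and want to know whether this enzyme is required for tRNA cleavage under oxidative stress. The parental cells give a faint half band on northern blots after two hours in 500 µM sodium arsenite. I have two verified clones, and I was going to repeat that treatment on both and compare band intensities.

Switch the stressor to 100 µM menadione for two hours. The antioxidant N-acetylcysteine (NAC) eliminates menadione-induced halves but has no effect on those from arsenite, so your present design could test angiogenin's role without testing oxidation.

Two things govern band strength: RNases dissociating from their inhibitor RNH1, and oxidation shutting down RTCB, a ligase that probably mends nicked tRNA. Menadione triggers both. Arsenite causes dissociation alone, and peroxide affects only the ligase.

1. Start with the parental line, because results vary among labs and yours may behave differently. Run vehicle, 5 mM NAC, menadione, and menadione plus NAC, harvesting RNA at two hours.
2. Probe northerns for the 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met. Look for strong induction that NAC prevents.
3. Repeat the rescue with a non-thiol antioxidant, because NAC can react directly with menadione.
4. Reprobe for precursor tRNA-Tyr fragments. These collect when RTCB cannot join the exons, sometimes within 15 minutes.
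5. Check release in separate parental cultures. Express C-terminally His-tagged angiogenin for 48 hours, apply the stress, immunoprecipitate the tag from cytoplasmic lysate, and blot for angiogenin and RNH1. Release shows as less RNH1 per recovered angiogenin.
6. If the response is weak, adjust dose and time. Precursor fragments without halves suggest the RNases are still restrained, while modest halves without those fragments suggest RTCB is still working. To separate the events, compare 500 µM arsenite, 1 mM peroxide and both together for two hours. The pair should outdo either alone. Adding arsenite to menadione gains nothing.
7. Run the four conditions from step 1 on both clones beside the parent, in independent replicates, and compare the NAC-sensitive signal.

Losing halves in both clones while precursor fragments persist would support a requirement for angiogenin. Remaining halves would point to related RNases. When writing up, remember that resistance to NAC does not rule out every redox mechanism for arsenite.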